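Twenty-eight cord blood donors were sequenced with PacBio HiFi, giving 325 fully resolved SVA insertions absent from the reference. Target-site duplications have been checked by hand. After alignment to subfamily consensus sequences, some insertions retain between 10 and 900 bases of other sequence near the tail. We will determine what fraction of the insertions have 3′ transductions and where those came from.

The 10-base leftovers are about the size of a target-site duplication. A parent's duplication can be an entire transduction, so a 30 bp minimum would lower our count artificially.

We will align these insertions against likely parents with flanking DNA, calling those whose leftovers continue past the parent's tail into its own duplication. Unrelated SVA flanks will show how often this happens by chance.

Long leftovers need not map uniquely, since siblings carry them too. Hits with a trailing poly(A), or inside another SVA's duplication pair, will be removed to expose the origin.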